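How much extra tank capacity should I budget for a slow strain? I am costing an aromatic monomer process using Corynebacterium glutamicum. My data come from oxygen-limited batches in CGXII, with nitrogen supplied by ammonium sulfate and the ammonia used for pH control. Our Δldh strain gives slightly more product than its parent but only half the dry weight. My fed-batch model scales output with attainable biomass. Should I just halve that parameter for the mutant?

The biomass of a Δldh strain under these conditions can depend strongly on the medium. Without urea it may reach about half the parent's level, while with urea it may grow about as well. Your parameter could therefore build a correctable recipe problem into the plant.

The cause is unsettled. Less acid draws less ammonia from the controller, and urea also releases CO2 that may help regenerate NAD+ through succinate. A nitrogen balance alone cannot decide the matter.

Keep the mutant, since both its titre and its product per dry biomass are promising. Before sizing anything, run each strain at 0 and 5 g/L filter-sterilised urea, in replicate, with equal stirring, airflow and fill. Have acid ready for an early pH rise. Support for this rescue comes from one product and background, so you need your own check.

If growth and glucose uptake recover, run both strains in fed-batch with urea, and cost the process from measured titre, yield and volumetric productivity. Do not multiply today's product per biomass by the recovered biomass, because that advantage will probably shrink. Remeasure succinate and acetate for your purification costs.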